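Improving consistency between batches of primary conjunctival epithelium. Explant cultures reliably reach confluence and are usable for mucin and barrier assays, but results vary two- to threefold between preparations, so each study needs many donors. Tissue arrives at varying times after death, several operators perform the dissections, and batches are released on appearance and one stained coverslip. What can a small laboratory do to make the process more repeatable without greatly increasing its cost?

I'd move from using each explant preparation fresh to banking cells and seeding assays at a counted density. Expand each donor once, freeze aliquots at first passage in 10% DMSO, and qualify one vial. You can then run several donors side by side and return to the same ones. Check first that goblet cells survive this and still make mucin. If they don't, keep fresh explants for mucin work and standardise their size and number.

Next, tighten the inputs. Request one conjunctival region, since goblet cell and progenitor abundance vary by site, and set tissue limits, starting perhaps at 12 hours from death to preservation and 48 hours to culture. Use a biopsy punch and a photographed protocol showing how much Tenon's to remove. Reserve single serum and supplement lots, and assay at a fixed interval after confluence, matching total days in culture for mucin work.

Replace release on appearance with a few numbers: blank-corrected TEER, percentage of MUC5AC-positive cells, fibroblast contamination and response to one standard agonist. For mucin batches, add MUC5AC qPCR against the donor's freshly isolated cells. Production can fade within a week or two while cells still stain and release mucin, at least in serum-free medium on plastic. Set provisional limits from about ten batches, and include a frozen pooled reference on every mucin plate to expose assay drift.

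To see where effort will pay, split three or four tissues between operators. Differences within a donor call for training, while differences between donors point to tissue quality or biology. Some will remain, so run every treatment within each donor and analyse with donor as a block.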